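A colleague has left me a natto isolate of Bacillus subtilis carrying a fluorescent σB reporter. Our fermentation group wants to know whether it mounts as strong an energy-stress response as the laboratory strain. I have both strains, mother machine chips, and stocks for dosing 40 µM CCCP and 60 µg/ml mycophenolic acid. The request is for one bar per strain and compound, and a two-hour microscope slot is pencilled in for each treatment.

The two compounds cannot share that booking. In the laboratory strain, CCCP gives a passing response that reaches half its height in about 20 minutes. Mycophenolic acid needs a little over three hours to get halfway, and its signal persists. After two hours, a short bar could simply mean that the isolate is still rising.

I cannot assume these times carry over to a food isolate, so each strain gets a pilot. After 10–12 hours of growth in the chip, I will take frames every 10 minutes, continuing for at least 10 hours with mycophenolic acid. Time zero is drug arrival, established with dye.

For mycophenolic acid, I will find where the mean has completed over 90% of its rise from baseline and stays level, probably six to eight hours in. I will average four to six frames there per lineage and subtract its baseline. For CCCP, I will locate and score each strain's brief peak.

Both strains also need DMSO and imaging-only controls, since blue excitation can activate σB through intact YtvA.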